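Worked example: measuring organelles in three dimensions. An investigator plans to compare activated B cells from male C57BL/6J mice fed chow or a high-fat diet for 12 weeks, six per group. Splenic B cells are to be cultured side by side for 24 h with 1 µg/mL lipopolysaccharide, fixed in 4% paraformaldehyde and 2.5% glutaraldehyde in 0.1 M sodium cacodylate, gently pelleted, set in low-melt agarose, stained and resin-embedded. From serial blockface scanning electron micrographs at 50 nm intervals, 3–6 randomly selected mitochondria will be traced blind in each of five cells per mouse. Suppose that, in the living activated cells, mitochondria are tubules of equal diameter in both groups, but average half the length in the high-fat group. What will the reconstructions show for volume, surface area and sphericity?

We can draw each mitochondrion as a round-ended tubule, roughly 0.3 µm wide, and use illustrative lengths of 2 µm for chow and 1 µm for high fat. Our volumes are then about 0.13 and 0.064 µm³, and our surface areas about 1.9 and 0.94 µm².

Could preparation erase that difference by fragmenting the longer tubules? Our premise describes living, activated cells, so any culture effect is already included. That leaves fixation. Aldehydes diffuse across a roughly 10 µm cell in a second or less, are in vast excess, and with 2.5% glutaraldehyde should arrest remodelling within seconds. Fission generally takes tens of seconds or longer. Pelleting and warm agarose come after crosslinking. We would need about one extra break per chow mitochondrion, sparing the other group, which is implausible here. Modest shared shrinkage would change absolute sizes while preserving the ratios.

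Could the sections be too coarse? At 50 nm, we get about six slices across a tubule and twenty along even the shorter one. An error of a slice at either end is small beside a 1 µm length difference, although we should smooth the surfaces identically.

We therefore expect the high-fat reconstructions to show about half the volume and half the surface area per mitochondrion, with higher sphericity. Sphericity scales as volume to the two-thirds power divided by area, so it rises by roughly a fifth, from about 0.67 to 0.82 in our example.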